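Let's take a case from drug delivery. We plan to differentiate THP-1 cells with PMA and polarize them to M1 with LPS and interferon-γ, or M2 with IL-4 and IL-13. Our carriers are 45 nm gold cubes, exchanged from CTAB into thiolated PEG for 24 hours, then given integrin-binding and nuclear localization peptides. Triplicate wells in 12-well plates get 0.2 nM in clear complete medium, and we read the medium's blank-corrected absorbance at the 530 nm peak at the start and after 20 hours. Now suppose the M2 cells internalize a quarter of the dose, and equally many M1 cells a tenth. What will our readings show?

The plasmon absorbance of dispersed gold cubes is proportional to their concentration, so whatever the cells take up disappears from the signal of the medium we sample. We might wonder whether aggregation could produce the same loss. That would require the coating to fail in salt, as CTAB alone readily does, but a 24-hour exchange gives us an anchored PEG layer that keeps the cubes apart, and serum proteins tend to stabilize them further. Both phenotypes also receive the same particles in the same medium. Single cubes that drift downward overnight return to suspension with the usual gentle mixing before sampling.

We can therefore expect the readings to follow uptake. After 20 hours, the M2 medium will have about 75% of its starting absorbance and the M1 medium about 90%, corresponding to 0.15 and 0.18 nM remaining. Because the cell numbers are equal, the drops of 25% and 10% tell us that M2 cells took up about 2.5 times as much gold per cell.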